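At a glance, the genotyping program that finds the most variants in a cassava family looks the most sensitive. It may simply be inventing them. Some software overcalls heterozygotes, probably by ignoring the quality of individual bases, and the genome's many unvarying sites give it ample room to do so.

A pika survey can flatter itself in much the same way. Accept every squeak and food pile as proof of residence, and small mistakes accumulate until vacant plots appear occupied. The mechanisms differ, but both methods examine many cases where nothing is present and record each slip as a find.

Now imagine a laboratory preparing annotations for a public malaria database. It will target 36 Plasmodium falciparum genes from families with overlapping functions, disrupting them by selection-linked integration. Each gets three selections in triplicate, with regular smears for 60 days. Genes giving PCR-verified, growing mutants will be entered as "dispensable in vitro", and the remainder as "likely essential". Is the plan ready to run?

The weak point is "the remainder", which turns every technical miss into a discovery. Genes that the parasite can spare are this survey's vacant plots, and an uncooperative construct is the misheard squeak. Something like one in six such genes yields no mutant even on this schedule, although the estimate is uncertain. Five or six false entries could be the majority of the "likely essential" list, and database users would inherit them. Unlike a stray sound, moreover, a construct problem returns on every attempt.

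The cultures can go ahead, but that label must become "undetermined (no integrants recovered)". To resolve an entry, the laboratory should find a verified knockout or remove the gene conditionally with DiCre, confirming excision by PCR and tracking about four cycles against mock-treated cultures. It should enter "essential" only when verified inactivation stops the parasites multiplying, and leave untested failures undetermined.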